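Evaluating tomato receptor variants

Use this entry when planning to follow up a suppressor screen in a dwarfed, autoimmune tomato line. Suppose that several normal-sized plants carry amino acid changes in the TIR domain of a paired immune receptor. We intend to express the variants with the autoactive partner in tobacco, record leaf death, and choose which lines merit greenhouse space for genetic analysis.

1. Clone the wild-type TIR region with a GFP tag and check that it kills tobacco tissue by itself. Without that response, a mutant fragment tells you nothing, and you should rely on the intact pair and genetics.
2. If it does, build every variant as both fragment and full-length protein. In Arabidopsis RPS4, the suppressor-derived changes A38V and L101F silence the fragment (residues 1–250), while the whole receptor still kills with RRS1. Full-length testing alone can overlook around a third of such RPS4 candidates. The benefit for other receptors is unproven, so treat this as the starting design for tomato.
3. Infiltrate fragments alone and full-length proteins with the partner, each beside its wild type, to give each format its own reference.
4. Include a known neutral change if available. Should it also fail, don't classify variants from the fragment alone.
5. Immunoblot on day two to exclude poor accumulation, and score death on day three.
6. Record fragment-only failures as lost autoactivity of the isolated domain. Give greenhouse space to lines failing either assay, and test causality by crossing.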